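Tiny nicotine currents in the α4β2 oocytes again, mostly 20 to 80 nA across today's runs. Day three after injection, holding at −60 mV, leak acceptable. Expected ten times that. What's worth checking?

My best bet is low expression, since α4β2 often needs five to seven days. I'll keep the oocytes at 16 to 18°C and retest on days five and six.

First, though, I should compare nicotine with fresh 1 mM ACh on an unexposed oocyte, with 1 μM atropine to block muscarinic responses. A large ACh current would point to the nicotine or its application. Nicotine is a partial agonist and desensitizes these receptors at nanomolar concentrations, so I'd make a fresh 10 to 30 μM solution, check for a dripping line, and use fast, brief applications with at least five minutes of washing.

If ACh responses are also tiny and stay that way, the cRNA is next. I'll check both subunits on a denaturing gel, remake anything smeared, and inject about 10 ng of each into another frog's oocytes. Injecting a few with a proven cRNA will separate bad RNA from a poor batch of cells.

If I just need more current, an α4:β2 ratio of 4:1 or higher usually helps, though it favors the low sensitivity stoichiometry. Holding at −80 mV will also give me more signal in the meantime.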